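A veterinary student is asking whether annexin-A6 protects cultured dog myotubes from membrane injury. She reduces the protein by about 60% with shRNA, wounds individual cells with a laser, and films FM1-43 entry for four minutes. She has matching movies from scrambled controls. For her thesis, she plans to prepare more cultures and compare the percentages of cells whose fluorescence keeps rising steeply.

**1. What would that quick percentage get wrong?**

It could understate the defect. After partial depletion, around half the traces may drift upward or level off very high. These cannot be classified confidently, yet her count treats them all as successes. Calling them all failures would be equally unjustified.

**2. How should she run the next cultures?**

She should use gridded glass and add shRNA about eight hours after differentiation starts, since annexin-depleted myoblasts may never fuse. Before wounding, she photographs each field, notes its grid code, and numbers targets and some neighbors. An hour after wounding, she scores each as attached or missing. She then compares groups using missing wounded cells divided by all wounded cells, regardless of trace shape, and also reports the repaired, unrepaired and undetermined dye counts.

**3. Can she assume that disappearance means failed repair?**

No, because detachment is a proxy and findings vary among laboratories. She should confirm that unwounded neighbors remain in both groups, test attached cells with a viability dye, and see whether clearly unrepaired traces predict loss.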